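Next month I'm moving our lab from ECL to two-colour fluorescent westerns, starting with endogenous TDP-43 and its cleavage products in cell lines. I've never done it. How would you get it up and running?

I'd put TDP-43 in the 800 nm channel, where background is lowest, and use the 700 nm channel for normalisation. Check first that your imager supports both.

1. Start with mouse monoclonal Abcam ab57105 for full-length and the 35 kDa fragment. Proteintech 10782-2-AP can miss that fragment at basal levels despite an overlapping immunogen, hiding real changes. This varies between labs, so compare both on untreated RIPA lysate. Try a C-terminal antibody for the 25 kDa fragment, since those against the extreme N-terminus miss both fragments. Buy cross-adsorbed secondaries.
2. Prepare untreated lysate, a knockdown for specificity, and a cleavage control, such as cells given 1 µM staurosporine for four to six hours.
3. Run 5 to 40 µg on a 12% gel to find the linear range. Use only 1 to 2 µl of ladder and run off the blue dye, which fluoresces.
4. Transfer to low-fluorescence PVDF, then stain and image total protein.
5. Block for an hour in a commercial fluorescence blocker without Tween. Incubate overnight with primary, starting at 1:1,000.
6. Apply secondary at 1:15,000 for an hour in the dark with 0.1% Tween, adding 0.01% SDS for PVDF.
7. Wash four times, rinse in plain TBS and scan without saturation. Check that the 35 kDa band is measurable in untreated lanes too.

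If you prefer a housekeeping antibody, use tubulin from a different host species, as actin and GAPDH run too close to your bands. Label membranes in pencil, because ink fluoresces. Run your first samples alongside ECL, and keep a sensitive substrate in reserve, since endogenous 25 kDa fragment can be very faint.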